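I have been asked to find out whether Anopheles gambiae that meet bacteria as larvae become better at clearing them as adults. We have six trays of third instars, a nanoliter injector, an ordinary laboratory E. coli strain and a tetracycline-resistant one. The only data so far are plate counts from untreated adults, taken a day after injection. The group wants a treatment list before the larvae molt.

My first thought is to inject killed cells so that nothing survives into the adult. But lasting through metamorphosis may be what makes the stimulus work. Heat-killed E. coli can leave adults essentially unprotected, while live cells should more than halve their loads. I could end up designing a false negative.

So my main group gets live, tetracycline-sensitive E. coli: 69 nL, about 34,000 colony-forming units, in the mesothorax of early fourth instars. I will plate the inoculum to confirm that. Other larvae get nothing, sterile LB, heat-killed cells or undegradable microspheres. The evidence for persistence is thin, and protection from beads would support it in our colony.

I can handle carryover at the plate. I will challenge five-day-old adults with the resistant strain and spread individual homogenates on tetracycline 24 hours later. I need three independent trials, each with at least ten adults per treatment and sex.

I will also plate unchallenged adults without antibiotic and count hemocytes in others. If bacteria remain or hemocytes are already elevated, I must call any protection transstadial immune activation.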